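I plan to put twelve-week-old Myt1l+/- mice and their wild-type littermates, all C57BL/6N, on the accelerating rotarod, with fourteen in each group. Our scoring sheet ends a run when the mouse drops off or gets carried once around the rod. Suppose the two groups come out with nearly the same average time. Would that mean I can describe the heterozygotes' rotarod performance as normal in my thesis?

Stopping at the first passive rotation is routine, but it discards the phase where these mice differ. They reach that rotation with no detectable deficit, then ride fewer turns and fall sooner. Matching scores therefore wouldn't establish normal performance. Timing only falls would catch the gap but tempt me to blame coordination, and I need weight, grip and beam checks before naming any cause. I'll change the sheet so that every run continues to a fall or 300 seconds, log first-rotation time, end time and turn count, and compare genotypes on both times.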